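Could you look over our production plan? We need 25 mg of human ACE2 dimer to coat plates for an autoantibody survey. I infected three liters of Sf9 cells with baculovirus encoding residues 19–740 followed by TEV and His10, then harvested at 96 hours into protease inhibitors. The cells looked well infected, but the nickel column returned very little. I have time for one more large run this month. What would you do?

The usual response is to raise the virus dose and grow more cells, but that assumes too little protein is being made. More likely, your ACE2 is abundant and has used its zinc carboxypeptidase activity to shorten its own His tag. Your inhibitors arrived days after that began. Here is my plan.

1. Blot any saved medium for both ACE2 and His. Plenty of ACE2 with little His supports my diagnosis. If both are scarce, investigate expression.
2. Build T371W, which is the change that determines your yield. It blocks access to the catalytic pocket and keeps the tag attached, and a coating antigen has no need to turn over substrate.
3. After a pilot, repeat your three-liter run, budgeting for approximately 10 mg per liter. Do not add EDTA as insurance. Although it protects tags, it would leave you with 3 mg or less altogether.
4. Purify on nickel, washing at 20 mM imidazole and eluting at 300 mM.
5. Look for a 160–175 kDa dimer by gel filtration with light scattering, and compare antibody recognition with a little wild-type protein.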